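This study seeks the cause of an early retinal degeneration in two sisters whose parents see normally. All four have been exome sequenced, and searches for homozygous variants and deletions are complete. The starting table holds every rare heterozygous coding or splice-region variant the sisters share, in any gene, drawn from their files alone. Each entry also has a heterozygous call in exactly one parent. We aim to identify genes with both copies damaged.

We will retain genes with at least one paternal and one maternal variant. This requirement loses true pairs when the caller misses a carrier parent, as it may near repeats, leaving a variant that the children share assigned to nobody. Such a variant would have to be kept until the parental alignments had been examined. Our table was assembled without parental conditions, and every entry has a single parent of origin, so no gene can drop out that way. The standard filter will therefore be applied, followed by ranking on predicted effect and Sanger confirmation.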